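A student of worm behaviour would expect Gaussian noise to be a harmless default. In a model that sorts movement into states, however, it makes outliers so improbable that a change of state is invented to explain them. Sustained roaming comes out as fragments.

In NMR of cocoa butter, prescribing one decay curve per phase yields a substantial share of a crystal form that is absent. That form's curve probably soaks up signal that the others cannot describe. Both analyses turn an untested restriction into an apparent finding.

**Exercise.**

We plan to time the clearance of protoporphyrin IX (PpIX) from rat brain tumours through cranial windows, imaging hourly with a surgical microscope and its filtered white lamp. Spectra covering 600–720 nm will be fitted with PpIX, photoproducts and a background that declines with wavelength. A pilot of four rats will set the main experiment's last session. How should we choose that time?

**Solution.** The declining background is our untested restriction, and the clearance time could inherit its error just as bout length and crystal share do. Reflected lamp leakage grows with wavelength and can overwhelm autofluorescence. The resulting misfit broadens the error bars and probably depresses weak PpIX, so the pilot may end the schedule too early. More rats would repeat the bias.

Analyse the pilot with the background b₀ + b₁(λ − 660)/60, allowing either sign of b₁ in each pixel and session. Estimate coefficient covariance as s²(AᵀA)⁻¹, where s² is the residual variance and A the design matrix. Place the last session after the time when tumour pixels cease to exceed their own 99.99% confidence half-widths in all four rats.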